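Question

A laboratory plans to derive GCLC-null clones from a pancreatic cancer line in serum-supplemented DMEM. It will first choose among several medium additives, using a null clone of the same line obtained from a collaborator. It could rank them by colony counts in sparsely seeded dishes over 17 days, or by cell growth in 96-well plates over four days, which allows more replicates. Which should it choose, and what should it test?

Model answer

The quick assay is a stand-in for a longer and harsher task. A partial rescue can keep a population growing briefly while failing to take a single cell through many divisions, so short tests can make unequal treatments look equal.

Here, plain glutathione supports similar four-day growth with or without β-mercaptoethanol, but alone it can give almost no colonies. The plate assay could thus approve a medium in which the cloning fails, however many replicates were run. The laboratory should count colonies.

The candidates cannot be deduced from the pathway either. Although GPX4 uses glutathione, these knockouts can die largely by apoptosis, possibly because other thiols keep GPX4 working. Ferroptosis protection then misses the main cause of death. Glutathione ethyl ester cannot be assumed to restore the pool.

The reference medium should contain freshly dissolved 3 mM reduced glutathione and 100 µM β-mercaptoethanol. Intracellular glutathione stays low even in this medium, so that measurement alone should not decide. Since laboratories report mixed results, the recipe needs checking in this line. Seed 1,000–3,000 null cells per 60 mm dish, include glutathione alone, the ester and 10 µM vitamin E, and compare each with the combination at days 10 and 17.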